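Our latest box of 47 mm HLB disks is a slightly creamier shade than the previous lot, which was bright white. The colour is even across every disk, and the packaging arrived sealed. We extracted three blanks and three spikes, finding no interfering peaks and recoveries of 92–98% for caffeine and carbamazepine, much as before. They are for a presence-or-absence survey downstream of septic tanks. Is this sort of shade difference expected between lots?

Yes, a slight, even shade difference between lots is normal, as HLB polymer ranges from white to cream. Your clean blanks and 92–98% recoveries show that the disks are performing properly, so note the lot number with those results and go ahead with the survey.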